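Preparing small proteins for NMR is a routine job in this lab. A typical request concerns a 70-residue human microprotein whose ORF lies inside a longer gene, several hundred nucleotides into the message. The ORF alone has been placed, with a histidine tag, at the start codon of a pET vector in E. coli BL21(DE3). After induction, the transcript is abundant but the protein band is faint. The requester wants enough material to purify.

Faint bands despite ample RNA arise when protein is made slowly, degraded quickly, or lost during handling. In human cells, one possible cause is that scanning ribosomes miss an internal ORF's start once its native leader is removed. Here the host is E. coli, whose ribosomes bind directly at the vector's Shine-Dalgarno site without scanning from a cap. Restoring the human leader would serve no purpose, so keep the insert boundaries and troubleshoot normally.

1. Run uninduced and induced samples on a Tricine gel, because ordinary gels resolve small proteins poorly. Blot onto a 0.2 µm membrane to limit losses.
2. Compare soluble and pellet fractions, because the product may be in inclusion bodies.
3. Verify the ribosome-binding site and reading frame, and review codon usage, because rare codons or a structured start region can limit bacterial translation.
4. Vary induction time and temperature, because both affect folding and breakdown.
5. If yield stays low, add a cleavable SUMO or maltose-binding protein partner, because fusion often protects short chains from proteases.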